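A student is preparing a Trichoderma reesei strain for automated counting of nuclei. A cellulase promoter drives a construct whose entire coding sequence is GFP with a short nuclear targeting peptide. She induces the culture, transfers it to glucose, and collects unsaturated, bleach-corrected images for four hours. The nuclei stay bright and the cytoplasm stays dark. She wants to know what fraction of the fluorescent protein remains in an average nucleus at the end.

Begin with how the signal arises. Each mature GFP molecule contributes roughly equal light under constant conditions, so background-subtracted nuclear fluorescence is F = kN, where N counts fluorescent molecules and k depends on the imaging setup.

When GFP labels a transcription factor, N has two parts. There are I intact fusions and G fluorescent remnants whose partner has been degraded, giving F = k(I + G). If the remnants stay nuclear, I can fall while G rises and F holds steady. Recovering I then requires a time-matched Western blot separating full-length fusion from free GFP.

Here, however, the construct encodes only nuclear-targeted GFP. There is no attached factor to lose, and the quantity she wants is N itself. Every glowing molecule in the nucleus properly belongs in her count, so no blot is needed.

With identical settings, k cancels between time points:

Fraction remaining = N(4 h) / N(0) = F(4 h) / F(0).

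She should subtract background, sum the signal within each nucleus, average across nuclei at each time, and take that ratio. The steady brightness means that the nuclear amount of fluorescent marker has held up.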